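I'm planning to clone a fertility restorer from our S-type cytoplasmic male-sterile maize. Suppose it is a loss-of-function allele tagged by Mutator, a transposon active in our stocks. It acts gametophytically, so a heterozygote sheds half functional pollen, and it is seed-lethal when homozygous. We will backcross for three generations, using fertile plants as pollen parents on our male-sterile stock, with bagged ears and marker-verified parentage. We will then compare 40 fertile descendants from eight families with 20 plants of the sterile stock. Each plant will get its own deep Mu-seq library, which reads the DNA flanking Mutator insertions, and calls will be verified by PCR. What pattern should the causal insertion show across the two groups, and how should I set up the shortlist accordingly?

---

An ordinary backcross would transmit the insertion to half the offspring, but here the pollen does the selecting. In S cytoplasm only restoring grains function, so every offspring should inherit the allele, and your sterile mothers should leave them all heterozygous. That predicts presence in all 40 fertile plants and absence from all 20 sterile ones. Seed lethality does not disturb this, because the crosses produce no homozygotes.

Should you therefore demand a perfect match? Stray pollen is covered by bagging and markers, and deep individual libraries with PCR make missed calls manageable. Germinal excision of Mutator is, as far as I know, rare. The remaining assumption is that every fertile descendant owes its fertility to the original allele.

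Suppose that fails. Your restorer is a loss of function, and Mutator is still making new ones. I know that many different nuclear genes can mutate to restore S-type maize, so the target is large. A new restorer arising in either parent can give a plant carrying two. If they are unlinked, a third of its functional pollen carries only the new one. Those offspring are half fertile, have the correct parentage, and lack your insertion. Using one as a pollen parent would replace the allele throughout a family. A new mutation in a tassel could also rescue grains lacking the original directly, and pollen selection would favour it immediately.

Over three generations I still think the original will predominate, and a perfect match is quite possible. But the replacement rate is unmeasured, and one such event would make a strict filter discard the true gene. Relaxing the filter costs little, since an unlinked, unselected insertion persists in only about an eighth of third-backcross descendants.

Expect the causal insertion in most or all fertile plants and none of the sterile stock, with any genuine absences probably clustered by family. Shortlist insertions absent from the sterile plants, rank them by how many of the eight families carry them, and keep strong candidates even when one or two whole families lack them.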